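If you study lipid or peroxisomal metabolism in the SV40 large T-immortalized human hepatocyte (IHH) line, you might take punctate catalase and normal β-oxidation as evidence of working peroxisomes. IHH cells can pass both checks and still be markedly deficient in plasmalogens and phytanic acid α-oxidation.

The reason is loss of PEX7, the receptor that imports proteins carrying peroxisomal targeting signal 2 (PTS2). These include peroxisomal thiolase, alkyl-DHAP synthase for plasmalogen synthesis, and phytanoyl-CoA hydroxylase for α-oxidation. Catalase uses the PTS1 route, so it tells you nothing about PTS2 import. In an affected stock, catalase is punctate while thiolase is cytosolic. Immunoblots show no detectable PEX7 and only the unprocessed precursors of thiolase and alkyl-DHAP synthase.

The defect is known from a single stock of IHH-A5 cells grown in supplemented Williams E medium. Whether other stocks, clones or early passages share it isn't established, so test yours. Catalase import and β-oxidation of pristanic acid and C26:0 are spared, and the usual checks remain valid for those functions.

For PTS2 import and α-oxidation, use HepG2 cells or control primary skin fibroblasts, remembering that fibroblasts are not liver cells. HepG2 cells import thiolase, and both have markedly higher α-oxidation than affected IHH cells.

For plasmalogens or ether lipid synthesis, use control fibroblasts as your normal reference. HepG2 cells can be almost devoid of plasmalogens, so measure your stock before relying on it.

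If you must keep working in an affected IHH stock, try transfecting PEX7 cDNA, though the evidence that it restores import in these cells is an unquantified observation. Co-transfect PTS2-GFP and look for fluorescent puncta after three days to tell whether import is restored. Lasting import and metabolic recovery aren't established, so measure α-oxidation and plasmalogens before treating the cells as corrected.

Before choosing your model, stain your IHH stock and HepG2 cells for thiolase and catalase. For ether lipid work, also measure plasmalogens in either line against control fibroblasts, whatever the staining shows. If both proteins are punctate, your IHH stock probably lacks the import defect, and you can proceed once the pathway you need checks out. If thiolase is diffuse while catalase is punctate, switch to HepG2 cells or control fibroblasts for PTS2 import and α-oxidation, and to control fibroblasts for ether lipids.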